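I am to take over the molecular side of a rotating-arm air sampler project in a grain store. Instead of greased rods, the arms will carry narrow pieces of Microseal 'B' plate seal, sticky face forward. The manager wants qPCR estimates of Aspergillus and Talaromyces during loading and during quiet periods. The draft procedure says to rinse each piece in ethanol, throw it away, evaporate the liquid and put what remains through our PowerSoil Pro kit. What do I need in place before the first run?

The spinning arms change how spores arrive, but I still end up holding spores on adhesive PCR film. That makes the ethanol step my main concern. Extracting the dried residue of an ethanol or acetone soak can lose the whole signal, and I could end up calling a dusty store clean. Perhaps solvent and glue together upset purification, or perhaps spores stay on the film or tube wall. Nobody knows, but putting the film straight into the bead tube sidesteps both possibilities. It can also yield about as much DNA as spores with no film present.

So I'll cut the pieces to 3 × 1 cm and bend each loosely in half until just the edges meet. Each goes into a PowerSoil Pro bead tube with 800 µL of lysis solution. I'll beat for three 45-second cycles at 4.5 m/s with 15-second pauses, ice, repeat that set and ice again. Then I'll finish the kit and elute in 36 µL of C6.

How far can I trust this? The evidence is slim, and the good recovery is for these two genera dried on from liquid. Mine will be struck out of the air, so I can't claim the same fraction. I also shouldn't count on seeing fewer than about 100 spores on a piece, and the odd richer piece may fail.

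I want a bench check first. I'll dry about 10,000 spores per piece and compare direct beating with film-free spores in triplicate, plus a blank film. If anyone wants to keep the ethanol rinse, it gets three pieces too. Known DNA added to a portion of each extract will reveal inhibition: if it comes up late, I dilute or clean and rerun. My pass mark is recovery within about twofold of film-free spores, confirmed at a load realistic for the store.

If the workshop swaps in another tape, I'll repeat all this, since an adhesive can survive beating and still give poor recovery. Low yield without inhibition will mean changing the adhesive or lysis conditions. I'm rewriting the draft around beating the film and booking the spike test.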